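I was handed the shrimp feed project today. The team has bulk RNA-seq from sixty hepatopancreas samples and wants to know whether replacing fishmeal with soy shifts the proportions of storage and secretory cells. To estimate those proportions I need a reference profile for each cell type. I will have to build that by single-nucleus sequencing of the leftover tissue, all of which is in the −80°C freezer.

Nuclei from this organ are already loose once frozen tissue thaws in buffer. Routine Tween-20 could therefore destroy the material for my reference, and every estimated proportion depends on that reference.

I will thaw each piece in cold salt-Tris without detergent, give it one minute of scissors and one of pipetting, and immediately strain out debris at 40 µm and then 20 µm. The case for this is only qualitative, so I will stain a trial batch first and proceed once I see whole, smooth nuclei.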